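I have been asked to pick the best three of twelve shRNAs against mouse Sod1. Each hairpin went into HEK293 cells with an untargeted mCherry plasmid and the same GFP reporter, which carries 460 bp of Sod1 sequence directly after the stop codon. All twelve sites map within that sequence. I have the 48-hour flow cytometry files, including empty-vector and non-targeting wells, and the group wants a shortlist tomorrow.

A quick ranking would shortchange good hairpins if this insert ran to 1.5–3 kb. Inserts that long can understate knockdown, especially at sites far from GFP, and I would then test each hairpin against its own 400–650 bp fragment. But my insert is 460 bp, already that size, so there is nothing to split. I will use the existing data, normalise green to red relative to empty vector, and shortlist the three strongest hairpins that leave red steady. Those go on to confirmation against native Sod1.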